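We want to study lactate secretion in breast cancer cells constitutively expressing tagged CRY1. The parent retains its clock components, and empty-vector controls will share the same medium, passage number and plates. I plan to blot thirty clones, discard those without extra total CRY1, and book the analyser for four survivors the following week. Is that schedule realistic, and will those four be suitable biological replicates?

The usual concern with metabolic comparisons is mismatched culture conditions, which your shared medium, passages and plates already address.

Your schedule, though, rests on a single pass-or-fail test that gives rejects no second hearing. When some true cases lack the tested property, too few candidates survive, and they resemble what you assumed beforehand. Genome analysts meet this when a default read-depth filter removes a real large deletion, making an affected person appear to be a carrier.

Your filter is the blot, and the vulnerable cases are active clones with little protein. You might have nothing to run that week, or four replicates that represent only the high-protein clones.

With stable expression, total CRY1 can be lower than in the parent although the mRNA is up more than tenfold and targets are more strongly repressed. The probable explanation is that CRY1 suppresses its own gene and the PER proteins that stabilise it. Nobody has established how common this is, so I can't forecast your yield.

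Don't require extra protein at any stage. Freeze all clones showing full-length tagged CRY1, faint or strong, and put a round of DBP qPCR before the booking. Use non-glycolytic reference genes, since CRY can repress glycolysis. Confirm that PER1 and PER2 fall and BMAL1 rises. Book once four independent clones repress DBP beyond control variation, and choose them without looking at lactate.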